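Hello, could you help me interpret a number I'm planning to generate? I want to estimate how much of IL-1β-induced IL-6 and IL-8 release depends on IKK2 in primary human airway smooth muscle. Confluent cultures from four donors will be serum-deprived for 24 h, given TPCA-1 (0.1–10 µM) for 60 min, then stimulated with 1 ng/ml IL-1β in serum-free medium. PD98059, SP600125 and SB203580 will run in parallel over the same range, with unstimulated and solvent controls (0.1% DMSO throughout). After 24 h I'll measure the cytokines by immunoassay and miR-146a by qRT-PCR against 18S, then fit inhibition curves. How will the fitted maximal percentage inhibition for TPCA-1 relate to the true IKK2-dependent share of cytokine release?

What I need to know is how a TPCA-1 well differs from its stimulated solvent control, apart from IKK2 activity. Donor, DMSO, serum deprivation and timing are matched, so those should largely cancel.

Cell loss wouldn't cancel, and blocking NF-κB can weaken survival signalling. However, to mimic 90% inhibition, death would have to remove most of the cells early, before much cytokine had accumulated. Confluent, quiescent airway smooth muscle is robust, and IL-1β is not a strong death stimulus, so I think that unlikely. Even losing 10% of the cells would only turn a true 90% inhibition into 91%. The monolayers, RNA yields and raw 18S values should expose any loss large enough to matter.

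The treated wells could also differ in other kinase activities. TPCA-1 prefers IKK2, but at micromolar concentrations it can affect IKK1 and JAK/STAT signalling. To inflate the maximum substantially, those targets would have to support considerable release that survives IKK2 blockade. IL-1β induction of both cytokines relies heavily on canonical NF-κB signalling, so I expect little to be left for them to remove.

The opposite risk is incomplete blockade. Cellular potency is roughly a few hundred nanomolar, however, so 10 µM with an hour's pretreatment and no serum binding should approach saturation. The range should define the maximum reasonably well, even if it defines the low-dose end less well.

I therefore expect the fitted maximum, calculated after subtracting unstimulated release, to be a good approximation of the IKK2-dependent share, probably roughly 80–100% for both cytokines, with any bias small beside the effect. It measures the fraction of release that requires IKK2. The MAP kinase pathways can be required for that same release, so the percentages from your four inhibitors need not sum to 100.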